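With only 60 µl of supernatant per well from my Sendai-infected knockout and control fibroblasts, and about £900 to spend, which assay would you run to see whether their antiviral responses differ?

I would run a bead multiplex, provided you have access to a flow cytometer. BioLegend's LEGENDplex Anti-Virus Response panel, in the version for your species, measures 13 analytes, including IFNβ, IFNα and CXCL10, from 25 µl or less. Get a quote first, as the full kit may exceed £900. If so, ask for a subset covering IFNβ, IFNα, CXCL10, CCL5 and IL-6, or buy part of a core facility's plate.

1. Spin out debris and store small aliquots at −80°C to avoid repeated thawing.
2. Pilot one infected control sample at 1:2, 1:10 and 1:50, because chemokines can saturate while IFNβ is still low.
3. Run mock and infected samples from both lines, ideally from three independent infections. Duplicates at 1:2 use 25 µl in total, leaving enough for a repeat.

Treat IFNβ and IL-6 as separate main readouts, since NF-κB can fail and lower IL-6 while interferon stays normal. Reduced IFNβ with preserved IL-6 hints at IRF3 or IRF7, whereas a fall in both suggests an upstream defect or poorer infection. Expect several of the full panel's analytes to be blank in fibroblasts.

If the price or cytometer is a problem, use a high-sensitivity IFNβ ELISA, diluting about 1:5 for duplicate 100 µl wells, and dilute the remainder for an inexpensive IL-6 ELISA. If you kept the cells, check Sendai RNA or protein to confirm comparable infection.

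Wild-type Sendai may hide a partial interferon defect, so if the lines match, try transfected 5′-triphosphate RNA or a strain lacking the C or V interferon antagonist before calling the protein dispensable.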